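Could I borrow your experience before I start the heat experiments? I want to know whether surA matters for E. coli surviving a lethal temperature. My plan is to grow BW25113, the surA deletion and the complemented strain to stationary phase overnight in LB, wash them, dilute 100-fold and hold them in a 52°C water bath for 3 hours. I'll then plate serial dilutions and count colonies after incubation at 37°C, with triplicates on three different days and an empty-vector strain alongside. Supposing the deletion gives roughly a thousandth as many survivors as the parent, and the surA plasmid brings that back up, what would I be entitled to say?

I'll follow the cells from the overnight culture to the colony count. My first worry is that the deletion might grow poorly and enter the bath with fewer live cells, or at an earlier, more heat-sensitive stage. A surA mutant can lag, but after a full night in LB it should have plateaued, probably within a few-fold of the parent's viable count. That is far short of a thousandfold. Its marked loss of viability in stationary phase generally takes days, and counting each strain just before heating removes the density difference anyway.

Next come the wash and dilution, where cells can stay in the supernatant or lyse. Without SurA, outer membrane proteins are assembled poorly, so the envelope is leaky. Still, these cells tolerate ordinary saline or LB, and losing 99.9% of them during a gentle wash is implausible. Taking the starting count after washing accounts for any smaller loss.

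In the bath, a cell can stay intact, die, or become injured so that its fate depends on the plate. Could the mutant simply recover badly? That could matter on bile salts, detergent or antibiotics, so I'd plate everything on plain LB agar and recount at 48 hours for slow colonies. Cells that still cannot recover under those conditions reasonably count as killed. Starting from roughly ten million cells per millilitre, I'd also plate undiluted samples to keep the mutant above the detection limit.

So, with survival expressed relative to each strain's starting count, and rescue by the surA plasmid but not the empty vector, I'd be comfortable saying that surA is needed for normal survival of stationary-phase BW25113 at 52°C, and that its loss lowers survival about a thousandfold over three hours. Complementation ties the defect to surA itself. The experiment leaves open whether SurA acts during heating, during recovery, or beforehand by building a sturdier envelope.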